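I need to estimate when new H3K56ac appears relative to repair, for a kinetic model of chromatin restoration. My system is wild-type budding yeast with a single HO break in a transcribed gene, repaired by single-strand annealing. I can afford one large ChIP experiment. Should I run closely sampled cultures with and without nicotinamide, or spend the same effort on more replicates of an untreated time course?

The paired cultures are the better use of my effort. Untreated, sirtuin deacetylation keeps H3K56ac per H3 from rising, so extra replicates would let me fit zero arrival very precisely while chromatin was reassembling.

I'll use 25 mM nicotinamide in one half, include uncut SMC2, and normalize each ratio to that culture's precut value. The rise is brief even with the drug, so my samples must run closely from induction through repair. If it is local, and repair and H3 recovery match between halves, I'll use its timing. I'll fit reassembly itself to total H3.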